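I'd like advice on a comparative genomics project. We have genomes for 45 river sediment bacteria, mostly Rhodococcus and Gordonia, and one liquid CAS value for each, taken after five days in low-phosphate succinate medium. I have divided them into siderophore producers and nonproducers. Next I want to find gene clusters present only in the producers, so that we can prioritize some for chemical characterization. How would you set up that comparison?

A CAS value describes a strain in one particular medium. Strong producers can read negative on succinate, and others on glucose, so your "nonproducers" may carry working copies of the very clusters you seek. Your filter would then discard those clusters.

Rebuild the labels first. After three saline washes, grow every strain in M9 without added iron on 20 mM glucose and, separately, succinate. Include 5 mM benzoate as a third culture if practical. Low phosphate can more than halve titers, so check about 70 mM on a subset, tracking biomass and pH, and keep it if better.

Assay days 3, 5 and 9, diluting full-phosphate samples and blanks at least fivefold in water. Use low phosphate where that obscures weak activity. Convert (blank − sample)/blank at 630 nm using desferrioxamine B standards in equally diluted medium, then correct for dilution.

Assign labels from each strain's maximum. Leave poor growers and negatives with CAS agar halos unresolved pending another medium. Then compare cluster presence between groups, allowing for relatedness.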